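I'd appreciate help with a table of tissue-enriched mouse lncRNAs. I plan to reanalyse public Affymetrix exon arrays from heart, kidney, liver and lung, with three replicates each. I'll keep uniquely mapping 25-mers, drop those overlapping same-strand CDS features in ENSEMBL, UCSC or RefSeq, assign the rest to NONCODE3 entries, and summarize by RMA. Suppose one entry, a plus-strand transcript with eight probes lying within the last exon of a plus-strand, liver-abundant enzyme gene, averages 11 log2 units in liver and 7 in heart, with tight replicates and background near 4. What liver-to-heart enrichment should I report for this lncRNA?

The difference is 4 log2 units, or 16-fold, and both tissues are well above background. The question is which RNA those eight probes are measuring.

Your filter removes probes overlapping coding sequence, but the last exon of a protein-coding gene usually consists largely of 3′ untranslated region, which is not annotated as CDS. Probes there pass the filter even though their target is part of the mature mRNA. Unique mapping does not help, because it establishes a single genomic location, and two transcripts can share that location. Nor does the array's strand specificity, since both transcripts are on the plus strand.

For this overlap to be harmless, the enzyme mRNA would have to be scarce relative to the lncRNA, or end upstream of the probes. Here the gene is abundant in liver and all eight probes lie within its last exon, so the mRNA could readily supply the entire signal. Tight replicates would be expected either way, and RMA cannot separate transcripts that bind the same probes. The NONCODE entry may even be a fragment of that mRNA.

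You can compare these probes with the enzyme's coding-exon probes across all twelve arrays, and I would expect them to track closely. A mismatch would not establish a lncRNA, since alternative polyadenylation could also cause one. That would take evidence of a separate transcript, such as its own start site supported by long reads or a distinct northern band. For the whole table, exclude probes overlapping any same-strand exon of a coding transcript, including UTRs, and then rerun the summarization. This entry will have no probes left.

Report no liver-to-heart enrichment for this lncRNA, and list it as not measurable on this array because of same-strand mRNA overlap. The 16-fold difference most likely reflects the enzyme's mRNA.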